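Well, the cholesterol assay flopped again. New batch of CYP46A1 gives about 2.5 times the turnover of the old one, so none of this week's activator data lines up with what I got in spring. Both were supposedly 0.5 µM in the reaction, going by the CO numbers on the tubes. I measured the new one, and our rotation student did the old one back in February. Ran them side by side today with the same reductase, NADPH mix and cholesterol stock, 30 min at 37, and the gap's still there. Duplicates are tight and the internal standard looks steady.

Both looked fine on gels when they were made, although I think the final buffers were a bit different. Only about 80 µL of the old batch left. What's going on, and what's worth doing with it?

Most likely the old reactions contain less active P450 than the label implies, either because February's number was wrong or because the enzyme has deteriorated. A gel would reveal neither. Buffer carryover comes next.

1. Find February's spectrum before spending any sample. Check the dilution factor, path length and use of A450 minus A490 with 91 mM⁻¹ cm⁻¹. Recheck your own calculation too.
2. Spin both stocks and repeat the CO spectra together at about 1 µM in a microcuvette, using no more than 20 to 30 µL of the old one. Record the oxidized Soret first, then follow the CO peak until it plateaus. Low P450 with substantial P420, or a colored pellet, suggests deterioration. A small, clean peak suggests a wrong label.
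3. If both labels hold, assay each batch with the other's buffer added so the final compositions match, especially detergent, glycerol and salt. Include 5 and 10 minute points, since 30 may be outside the linear range.

If the label was wrong, recalculate spring's rates. If the enzyme has decayed, today's concentration doesn't apply to spring, and comparing its unactivated rate then and now will help distinguish the two.

Meanwhile, compare activators as fold change over each batch's own control. Save the remaining old enzyme for one bridging experiment with your best activator, and repeat the key spring conditions with new enzyme if those responses disagree.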